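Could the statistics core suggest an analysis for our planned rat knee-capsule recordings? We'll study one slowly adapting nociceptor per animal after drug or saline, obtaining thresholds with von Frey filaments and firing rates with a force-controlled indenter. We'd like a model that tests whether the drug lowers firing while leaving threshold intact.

We usually start by worrying about non-independent fibers, but one per animal removes that problem.

Your outcomes do differ in precision, however. One is recorded in broad categories, and no model can say where within its category an observation lay. Real differences tend to become ties, leaving the more precise outcome looking uniquely affected. With filaments roughly twofold apart, your groups could share a median despite a sizable threshold rise, and the drug would be mislabeled as acting only on gain. Indirect evidence suggests this in skin, and it needs checking in the joint.

Since tied medians wouldn't demonstrate an intact threshold, please also collect the force at the first spike during a continuous, feedback-controlled ramp. Pilot the range for capsule, then keep rate and tip constant. We'll treat silent fibers as above the maximum, and analyze the filaments separately to see whether they miss anything. We would call threshold intact only if the confidence interval for the ramp threshold ratio excludes a shift you specify in advance.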